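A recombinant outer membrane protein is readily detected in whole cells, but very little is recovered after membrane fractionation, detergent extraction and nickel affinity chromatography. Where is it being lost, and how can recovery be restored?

Most likely it is in inclusion bodies, which count towards the whole-cell signal but are discarded in the clearing spin. The next candidates are poor extraction and failure to bind nickel. To distinguish them, blot equal culture equivalents of every pellet and supernatant, plus the flow-through, wash, eluate and boiled resin.

If it is in the low-speed pellet despite good lysis, check the signal peptide and induce gently, for example with 0.05 to 0.1 mM IPTG at 20 °C. A gel shift between unheated and boiled samples supports folding, although some barrels show none.

If it disappears in a sarkosyl wash, omit that step. If it stays in the membrane pellet, digest the peptidoglycan with lysozyme and compare 1% LDAO, 3% octyl-POE and 3% Elugent, since DDM often extracts outer membranes poorly. A sarkosyl wash can sometimes leave even a folded porin insoluble in the next detergent, so if you used one, also extract untreated total membranes before blaming misfolding.

If it flows through, remove EDTA, lower imidazole to 5 mM and batch bind at pH 8. Binding only in urea indicates a buried tag, which needs moving or a linker. A tag placed before the signal peptide is lost on export. Protein stuck on the resin has probably precipitated, so keep detergent above its CMC throughout and include 300 mM NaCl.

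If membrane yields remain low, express it without the signal peptide, dissolve the inclusion bodies in 8 M urea and refold by dilution into detergent.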